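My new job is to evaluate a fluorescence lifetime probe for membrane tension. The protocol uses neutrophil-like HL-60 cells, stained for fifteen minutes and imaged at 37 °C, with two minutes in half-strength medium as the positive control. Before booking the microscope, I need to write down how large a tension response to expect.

This standard is defined by how much the object grows. Yet something built like a bellows can grow a good deal without its walls tightening.

These cells are heavily folded. Twice the volume needs about 60% more apparent area, against a reserve near 100%. My positive control could thus be a blank. I might reject a good probe for staying flat, or approve one that senses some other consequence of dilution.

I'll predict an after-to-before tether force ratio of about 1.0. This shock can nearly double the volume of such cells without detectably raising force, probably because the folds yield. Since labs disagree, I'll check with tethers from the same stained cells before and after dilution, alongside an isotonic sham. Arp2/3 inhibition should lower the force and show that I can detect a change. Then I'll try stronger dilutions, and accept as my positive control only one that raises force in intact cells.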